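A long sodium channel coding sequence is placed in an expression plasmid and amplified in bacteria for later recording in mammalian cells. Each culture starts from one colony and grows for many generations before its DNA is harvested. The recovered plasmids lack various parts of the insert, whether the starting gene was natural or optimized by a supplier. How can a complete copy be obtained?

Suppose some DNA feature promotes recombination or burdens the bacterium. Deleted plasmids then arise and can take over during growth. Optimization selects for expression, so it may preserve that feature. Because its location is unknown, changing as many bases as possible offers a good chance of disrupting it. Therefore, choose each amino acid's most different synonymous codon, minimizing identity (matching bases ÷ coding length). Remove new repeats and promoter-like motifs, and synthesize without further optimization. This mechanism is unproven and the evidence thin, so confirm stability by regrowth and full sequencing.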